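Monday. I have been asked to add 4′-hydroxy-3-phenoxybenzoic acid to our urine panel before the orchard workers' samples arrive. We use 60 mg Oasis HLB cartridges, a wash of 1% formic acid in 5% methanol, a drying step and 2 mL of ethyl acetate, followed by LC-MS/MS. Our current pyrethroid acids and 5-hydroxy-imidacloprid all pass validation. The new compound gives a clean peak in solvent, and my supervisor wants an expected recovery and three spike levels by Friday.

I would like to borrow the other acids' recovery, but this one is also a phenol, and HLB under our conditions can lose most of it. I will pencil in 10%. Support for that figure is slim, so I need my own measurement.

Bond Elut Plexa should do far better for it, yet could cost me most of the 5-hydroxy-imidacloprid, a polar neutral. I will therefore put the entire panel through both sorbents. Each gets pooled urine blanks, three aliquots spiked before extraction and three spiked after. Dividing the before area by the after area and multiplying by 100 gives my recovery.

I will also save the load effluent, the wash and a second elution in ammoniated methanol. Analyte in either of the first two means weak retention, while analyte in the third means I should try another eluent.

If nothing suits both compounds, the one needing more sensitivity wins, and the other gets its own labeled standard. Spike levels come last, based on recovery times the matrix factor (post-extraction spike area over solvent standard area). Simply spiking higher would leave the workers' samples just as hard to measure.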